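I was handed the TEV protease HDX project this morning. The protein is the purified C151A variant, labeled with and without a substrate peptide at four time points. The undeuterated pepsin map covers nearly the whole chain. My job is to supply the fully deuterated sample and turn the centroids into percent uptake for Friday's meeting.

Most people would start with a few hours in deuterated guanidine. Is that safe for a protease? An active one can cut itself while unfolding and lose peptides containing its target residues, which would call for controls with and without inhibitor. But C151A removes the catalytic cysteine, so my protein cannot do that, and an inhibitor would add nothing.

I will make one ordinary control in 6 M deuterated guanidine with reductant, matching the labeling D2O fraction, for three hours at 25 °C. Then I will express each peptide's mass gain as a percentage of its gain in that control.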